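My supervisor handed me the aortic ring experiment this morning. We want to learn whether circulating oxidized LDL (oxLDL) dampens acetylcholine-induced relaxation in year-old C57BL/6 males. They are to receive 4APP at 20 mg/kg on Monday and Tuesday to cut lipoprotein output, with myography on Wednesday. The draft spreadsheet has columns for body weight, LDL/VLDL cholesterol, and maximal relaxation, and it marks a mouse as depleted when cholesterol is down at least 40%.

That "depleted" label will not hold. A mouse with half its LDL would qualify, yet near doubling of oxidation in that half gives 0.5 × 2, or the same oxLDL as vehicle. Overlapping relaxation curves would then tempt me to reject a hypothesis I had never tested. The evidence for this cancellation is slim and does not cover vessel function, so I need pilot plasma before booking the myograph.

I will bleed into EDTA plus antioxidant and measure E06-reactive oxidized phospholipid and apoB in fixed volumes, against native and oxidized LDL standards. The deciding column becomes oxLDL per mL, with a cutoff drawn from assay repeatability and the vehicle range. Cholesterol just confirms dosing, and E06/apoB shows oxidation per particle. As a cross-check, I will multiply relative LDL by relative 8-isoprostane per unit protein in gel-filtered LDL.

Should oxLDL stay level, I will propose drug and vehicle arms in Nox2-deficient mice, compared with each other because Nox2 itself affects vessels. If relaxation improves, adding back oxLDL should reverse it, while verified native LDL at equal apoB should not.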